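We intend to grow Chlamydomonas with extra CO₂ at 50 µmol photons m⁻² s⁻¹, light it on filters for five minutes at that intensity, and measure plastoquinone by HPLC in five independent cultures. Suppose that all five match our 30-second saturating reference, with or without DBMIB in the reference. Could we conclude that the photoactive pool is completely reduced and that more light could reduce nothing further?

A chance match would be most people's objection, but agreement across five independent cultures would make it reproducible.

My hesitation is over equating two totals reached in very different times. A short treatment fills only the compartment nearest to hand. A long one may spread the same amount over that compartment and a reserve, leaving neither full.

Your extract pools thylakoid and stored plastoquinone, which probably exchange within minutes. A score near 100% is plausible under your conditions, yet it could include reduced storage material while some of the photoactive pool remains oxidized. You would risk claiming saturation where there is room to spare.

Neither conclusion follows, because even a DBMIB-confirmed reference is not the top of the range. It reduces about half of total plastoquinone, and five minutes at 100 µmol m⁻² s⁻¹ can reduce about two-thirds. Add that treatment to see whether your cultures also go higher. Report the reduced fraction of the total first, using an aliquot treated with 5 mM NaBH₄ as the denominator, and show both references. Describe your 100% as a value on an index that can run higher.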